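Over the thin right ventricle of a mouse heart paced from the left, a voltage dye's signal often rises in two phases. The slower one probably comes from the septum underneath. Attributed to the outer wall, it makes that wall seem to activate late.

In flow cytometry, an antibody applied to permeabilised cells finds a secreted protein both inside them and stuck to their surfaces. Cells that merely collect the protein are then listed among its producers. Each measurement pools adjoining compartments and reports the total under one name.

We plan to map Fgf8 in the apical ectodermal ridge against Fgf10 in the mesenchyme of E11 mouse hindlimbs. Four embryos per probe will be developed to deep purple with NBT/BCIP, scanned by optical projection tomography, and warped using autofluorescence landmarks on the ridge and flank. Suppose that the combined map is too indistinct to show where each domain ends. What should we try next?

This map also has to divide a thin covering from what lies below, like heart wall from septum, or cell surface from interior. Deep purple stain removes the ridge from the anatomical image. Its signal then spreads into the mesenchyme on mapping, instead of standing off from it, probably through poor landmarks and limited resolution. Mesenchyme would thus be credited with making Fgf8. More embryos would repeat the error, and longer development would hide more anatomy. Changing detection can help, though touching layers will remain beyond reliable separation by warping.

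1. Repeat Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde.
2. Fix an unstained, stage-matched reference in 4% paraformaldehyde with 0.2% glutaraldehyde.
3. Fit the warp to the anatomy and check it before transferring the signal.
4. Take the remaining overlap between these two markers as your mapping error.
5. Locate the true boundary in sections.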